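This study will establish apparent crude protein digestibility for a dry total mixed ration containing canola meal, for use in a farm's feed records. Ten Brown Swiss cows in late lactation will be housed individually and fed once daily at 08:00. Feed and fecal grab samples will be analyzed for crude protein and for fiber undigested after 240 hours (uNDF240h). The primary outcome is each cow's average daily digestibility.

Feces will be collected at 20:00 and at the next 08:00 delivery for three days, with equal dry weights pooled by cow. Morning collection alone would probably understate digestibility, because fecal uNDF240h tends to be lowest 0–4 hours after feeding and near its maximum at 12 hours. Pairing should roughly cancel these extremes. From dry matter concentrations, digestibility (%) will be 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal protein / diet protein)]. Because the limited evidence concerns Holsteins, round-the-clock composites from several cows will check for consistent bias.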